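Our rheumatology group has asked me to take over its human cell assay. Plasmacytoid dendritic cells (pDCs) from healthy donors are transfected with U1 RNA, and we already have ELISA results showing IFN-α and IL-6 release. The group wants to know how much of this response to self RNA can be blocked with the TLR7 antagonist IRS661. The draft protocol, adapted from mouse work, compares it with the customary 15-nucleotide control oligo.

My first concern is the comparator. In mouse pDCs, 1 µM of that 15-mer can provoke IL-6 and IFN-α with no agonist present. It can also push up polyU-driven IL-6 while seeming harmless on agonist-driven IFN-α. That knowledge comes from one laboratory and isn't established for human cells, but similar behavior here would make me overstate the blockade.

I'll screen two scrambles of IRS661 instead. Each will retain its 20 bases and full phosphorothioate backbone, lose the 5′ inhibitory motif, and contain no CpGs or guanine runs. All oligos will start at 1 µM.

For every donor, I'll test vehicle, each scramble and IRS661 with medium, with transfection reagent and with complexed RNA. Above all, both ELISAs must cover the RNA-free wells. A scramble passes if those stay at baseline and its stimulated responses match vehicle, with uncertainty well below the inhibition I'm seeking. Stimulation means discarding it, while suppression means lowering the matched doses.

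Finally, I'll subtract unstimulated vehicle values, calculate 1 − (IRS661 / vehicle), and check that dividing by the scramble gives the same answer.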